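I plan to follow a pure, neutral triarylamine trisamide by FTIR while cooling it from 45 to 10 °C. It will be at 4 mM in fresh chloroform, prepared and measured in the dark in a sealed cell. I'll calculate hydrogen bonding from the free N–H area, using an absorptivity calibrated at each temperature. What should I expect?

You're assigning all of a lost signal to one process, which exaggerates that process if another contributes. Cell biologists meet this when they count all weight gained in early mitosis as biosynthesis, although some can come from swelling.

For your compound, the competing process would be photo-oxidation. A few percent of radical cations disturb the spectra of many more molecules, apparently by mixed-valence association, making free N–H loss only an upper bound on bonding. But that requires oxidation, and your neutral compound stays in the dark.

Expect the 3433 cm⁻¹ band to shrink as cooling favours stacks, with growth near 3290 and 1655 cm⁻¹. Calculate the bonded fraction as one minus the ratio of measured to fully dissociated area, and report it as an ordinary estimate.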